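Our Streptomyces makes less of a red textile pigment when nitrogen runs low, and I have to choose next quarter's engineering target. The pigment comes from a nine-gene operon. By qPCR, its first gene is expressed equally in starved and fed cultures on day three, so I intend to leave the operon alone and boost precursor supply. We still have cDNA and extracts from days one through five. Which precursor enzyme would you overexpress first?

Hold off choosing until you have assayed all nine genes across those five days. Your flat result covers one gene on one day. Others on the same transcript can fall or rise, and extra precursor may accomplish little if a later enzyme is scarce.

For each gene, subtract mean reference Cq from target Cq, then plot fed minus starved values, with intervals, beside pigment per unit biomass. Test gene-by-treatment interactions. Genes that drop before the pigment does become candidates for restoring expression. If every interval excludes a meaningful change, precursor supply becomes a better bet.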